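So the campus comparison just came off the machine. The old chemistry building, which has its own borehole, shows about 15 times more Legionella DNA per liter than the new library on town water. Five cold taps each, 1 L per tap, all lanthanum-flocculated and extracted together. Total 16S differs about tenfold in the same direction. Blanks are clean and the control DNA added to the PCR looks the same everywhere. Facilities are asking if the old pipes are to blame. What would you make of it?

I wouldn't blame the pipes yet, because the buildings differ in water source as well as age. Legionella is only about 1.5 times higher relative to total 16S, so most of the gap reflects more bacterial DNA overall.

My best bet is the supply, since borehole water with little or no disinfectant can easily carry more bacteria than chlorinated town water. The other serious possibility is unequal recovery. Lanthanum without added bicarbonate can miss most of the cells in tap water, probably when alkalinity is low, and your two supplies may differ a lot in that. Your control only tests the PCR, so poor capture from library water would look just like this. Growth in tanks or stagnant pipework remains possible too.

To separate these, sample the borehole and library inlet, any storage tanks, and first-draw and flushed water at the same taps, recording temperature, chlorine and alkalinity. Spike both waters, not autoclaved, with known Legionella cells and flocculate with and without 20 mM sodium bicarbonate (1.68 g/L) added before the lanthanum, or filter duplicates at 0.2 µm. Capture varies by species, so don't borrow another organism's correction factor. If the gap disappears after correction or filtration, it was the method. High inlet levels implicate the source, while a rise toward the taps implicates the plumbing.

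Tell facilities the cause is unresolved, that the library figure may be an underestimate, and that DNA doesn't establish live Legionella. I'd send samples from both buildings for accredited culture with L. pneumophila identification now, and inform whoever manages water safety. Meanwhile, they can check that cold water stays below 20 °C and flush little-used outlets once sampled, avoiding spray.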